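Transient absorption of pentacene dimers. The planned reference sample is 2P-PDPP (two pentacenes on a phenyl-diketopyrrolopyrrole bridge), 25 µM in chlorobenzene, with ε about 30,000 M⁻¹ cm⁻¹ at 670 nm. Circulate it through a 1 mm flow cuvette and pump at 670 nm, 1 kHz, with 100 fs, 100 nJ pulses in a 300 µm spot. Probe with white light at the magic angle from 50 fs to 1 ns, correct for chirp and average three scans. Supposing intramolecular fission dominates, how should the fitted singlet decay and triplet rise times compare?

Transient absorption follows each excited population through its spectral bands. In intramolecular fission, one singlet becomes a triplet pair on the same molecule, so singlet features disappear as triplet absorption grows, both governed by the singlet lifetime.

Could the pump add a faster decay through multiple excitation or annihilation? A 100 nJ pulse at 670 nm contains about 3 × 10¹¹ photons, giving roughly 5 × 10¹⁴ cm⁻² over the spot. The extinction coefficient corresponds to a cross-section near 1.1 × 10⁻¹⁶ cm², so about 5% of molecules are excited, and only a few percent of those would absorb a second photon. Peak intensity is of order 1 GW cm⁻², too low for simultaneous two-photon absorption to compete with this allowed transition. At 25 µM, molecules are roughly 40 nm apart and diffuse only about 1 nm in 1 ns, so separate excited molecules will not meet within the scan. Flow also limits any accumulation between pulses. The pump conditions are therefore mild enough to leave the kinetics essentially undistorted.

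The singlet decay and triplet rise times should agree within fitting error. A global fit should describe both with one shared time constant, with any later loss of the triplet pair fitted as a separate step. Minor competing singlet decay would lower the triplet yield without separating the two times, and with fission dominant, their common value approximates the inverse of the fission rate constant.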